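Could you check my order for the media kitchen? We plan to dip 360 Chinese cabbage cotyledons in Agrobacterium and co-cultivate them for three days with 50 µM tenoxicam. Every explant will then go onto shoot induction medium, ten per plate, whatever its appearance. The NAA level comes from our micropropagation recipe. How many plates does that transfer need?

Your protectant arrives with the stress, and your medium was developed without that stress. Either choice can spoil a forecast of yield, since tissue may need advance preparation and may have different requirements afterwards. In this crop, tenoxicam improves regeneration when supplied at 50 µM during germination, but not during co-cultivation, and infection raises the NAA optimum. You may well get fewer shoots than you could.

For that to affect your order, though, plate numbers would have to depend on how the tissue responds. You are transferring every explant, before any shoots form. Divide 360 by ten and order 36 plates, to be ready on the third day after dipping.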